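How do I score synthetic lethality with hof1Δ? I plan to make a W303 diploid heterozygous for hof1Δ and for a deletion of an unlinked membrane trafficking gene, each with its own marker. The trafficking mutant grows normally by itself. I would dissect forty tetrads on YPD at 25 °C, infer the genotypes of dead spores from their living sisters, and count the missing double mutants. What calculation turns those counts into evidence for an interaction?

Best answer: The detail that stands out is hof1Δ in W303 on YPD. Those spores can all die on that medium at 25 °C without any second mutation. You could lose every double mutant whether or not the genes interact, and no calculation can separate the two explanations if the single mutant is dead as well. Most hof1Δ spores grow on synthetic glucose medium at the same temperature, for reasons that remain unknown.

1. Dissect your main set directly onto synthetic medium with 2% glucose and all the supplements the segregants need. Don't select for either deletion, because you need all four genotypes.

2. Put about ten more tetrads from the same sporulation on YPD. The double mutant's preference is unknown, and this is a cheap check.

3. Incubate at 25 °C for up to a week. At 30 °C and above, hof1Δ spores fail even on synthetic medium.

4. Genotype every survivor, including tiny colonies, and infer the dead spores wherever two-to-two segregation makes the assignment unambiguous. Forty tetrads should contain about forty spores of each genotype.

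5. For each medium separately, calculate survival as the colonies of a genotype divided by the spores assigned to it. With no interaction, expected double-mutant survival is roughly (hof1Δ survival × trafficking mutant survival) ÷ wild-type survival. Compare colony sizes too, remembering that hof1Δ alone gives smaller colonies than wild type.

6. Keep the hof1Δ single mutants on synthetic medium at 25 °C for follow-up work, as they grow extremely slowly on YPD.

If doubles grow on either medium, the combination is viable, although it may be sick. If both single mutants are recovered well on synthetic plates and doubles appear on neither medium, report synthetic lethality under those conditions, then test it further at a lower temperature and with a covering plasmid.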